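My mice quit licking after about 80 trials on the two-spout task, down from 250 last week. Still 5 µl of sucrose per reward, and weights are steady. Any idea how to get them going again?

My best bet is that they're less thirsty, or filling up sooner than you think. Going from 250 to 80 rewards cuts their intake from at most 1.25 ml to 0.4 ml, so steady weights suggest they're making it up somewhere.

- They may be getting more fluid outside the task. Look for bigger top-ups, free water over the weekend, gel or wet food. Topping up straight after a session also teaches them that quitting pays, so delay it by an hour or more, keeping to your approved daily minimum and weight limits.
- The rewards may no longer be 5 µl. Dispense 100 from each spout and weigh them, expecting about 0.5 g. Too much satiates them early, while a sticky valve or air bubble makes them give up. Flush the lines, recalibrate and make fresh sucrose, since it spoils quickly.
- Licks may be going unrewarded. A droplet bridging the sensor or a shifted spout can do this partway through a session, so compare video with the logged licks, then dry and reposition the spouts.
- The task may have become too costly. If you recently added harder trials, longer delays or timeouts, go back to last week's settings for two or three sessions.

The quickest test is to give a few free drops when a mouse stops, checking that they actually appear. If it ignores them, it's probably sated or put off by the solution, and offering fresh sucrose by hand separates those. If it drinks eagerly, suspect the rig or task. If they all dropped off on the same day, start with whatever they share.

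If everything checks out, run a few short, easy sessions at a fixed time of day, ending each before they quit, and build back up. Rewards of 3 to 4 µl can stretch the session once they're keen again. Have the vet see any mouse that is hunched, lethargic or sore around the mouth or headplate.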